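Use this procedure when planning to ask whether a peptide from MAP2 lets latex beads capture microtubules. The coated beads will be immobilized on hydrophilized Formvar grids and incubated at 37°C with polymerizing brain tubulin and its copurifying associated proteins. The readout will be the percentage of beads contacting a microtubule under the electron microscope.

1. Mount peptide-free beads of the same size on parallel grids. This control matters most, because microtubules stick to Formvar despite brief cold blocking, and even plain beads acquire contacts. Counting coated beads alone would credit those to the peptide.
2. Cover exposed surfaces on all grids with 10% goat serum for 10 minutes and then 5% bovine serum albumin for 3 minutes. Work on ice, in 20 mM Tris-buffered saline at pH 7.5.
3. Wash with cold tubulin buffer, then incubate in 10% goat serum at 37°C for 15 minutes, a step reported to be needed to curb sticking. Add protease inhibitor cocktail (1:100) whenever serum is used, to limit degradation. Residual background is normal.
4. Expose every grid to a single tubulin mix for 5 minutes at 37°C, so that the supply of filaments is comparable.
5. Score touching beads as a percentage of all beads in random fields. Plain latex gives only a rough baseline because its surface differs, so attribute capture to the coating only when the coated beads lead decisively.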